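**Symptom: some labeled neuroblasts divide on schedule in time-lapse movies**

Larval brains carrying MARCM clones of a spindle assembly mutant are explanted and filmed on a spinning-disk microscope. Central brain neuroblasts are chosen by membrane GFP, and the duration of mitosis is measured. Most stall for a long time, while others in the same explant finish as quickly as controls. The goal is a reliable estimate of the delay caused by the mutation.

Most people first restrict filming to the brightest cells or discard the fast divisions as outliers. Neither establishes which cells are mutant. Central brain neuroblasts can inactivate an intact tub-GAL80 without recombining and pass the inactive state to their progeny. The mechanism is unknown, but the result is a convincingly labeled lineage that is still heterozygous.

1. Genotype every filmed cell. Put a GAL4-independent marker, such as histone-RFP, distal to the FRT on the GAL80 arm, and capture it before each movie. Real mutants lack it. Alternatively, fix the explant afterward and stain for the gene product, remembering that residual protein can mislead. Extra UAS reporters and tests for GAL80 RNA cannot separate the two classes.

2. Have someone assign genotypes without seeing the timings. Analyze all confirmed mutants, however fast they divide, and report the number rejected.

3. Keep GAL4 to one copy, since two increase spurious labeling. A second GAL80 can reduce the problem without necessarily ending it, and both copies must sit distal to the FRT on the same arm.

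4. Survey whole lobes from siblings that received no heat shock, including lobes you would never mount because nothing glows. If possible, add shocked larvae without FLP, as leaky FLP makes real clones. Match the insertion, genetic background, age, diet, and temperature. A clean nerve cord says little about the central brain.

5. For old movies, calculate f ≈ b/m from neuroblast clones per lobe in background controls (b) and unselected induced animals (m). Estimate mean mutant duration as (observed − f × control)/(1 − f). Bootstrap by brain and show it beside the uncorrected value as a sensitivity analysis. It holds only if heterozygotes divide normally and induction leaves background unchanged.

If the share of punctual divisions is near f, every true mutant may be delayed. Consider a backup spindle pathway or lingering protein only after accounting for that share.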